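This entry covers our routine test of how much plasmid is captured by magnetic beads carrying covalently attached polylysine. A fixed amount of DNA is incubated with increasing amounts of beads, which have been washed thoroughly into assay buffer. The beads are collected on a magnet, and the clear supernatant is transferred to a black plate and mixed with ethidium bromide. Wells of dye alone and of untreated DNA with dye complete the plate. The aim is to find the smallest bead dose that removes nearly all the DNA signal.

Use the ordinary dye-only blank for this assay. Extra blanks are needed when a polymer shares the well with ethidium and dims it. PNIPAm-graft-PEG-block-polylysine, for instance, can lower the signal by roughly a quarter without DNA, although that figure is preliminary. A sample matching dye alone can then still contain accessible DNA, and each polymer concentration needs its own polymer-plus-dye blank. Here the polymer leaves with the beads before any dye is added, so samples and controls have the same background.

1. Transfer equal volumes of supernatant without disturbing the pellet. This keeps the wells comparable and leaves captured DNA behind.
2. Give every well the same dye concentration and incubation, because both samples and references must reach the same staining conditions.
3. Read dye alone (B), untreated DNA with dye (D) and the supernatants (S) at one gain setting, so that all values share a scale.
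4. Average the replicates and calculate the remaining signal as 100 × (S − B)/(D − B). The same B belongs in both places because none of these wells contains polymer. For example, B = 100, D = 900 and S = 124 would give 3%.
5. Plot the result against bead dose, and choose the smallest dose on the low plateau. Beyond that point, more beads bring little benefit.
6. If you need a DNA concentration, use a dilution series of the same plasmid in the same buffer. This also establishes the linear range and the detection limit.

Record the result as the percentage of DNA signal remaining in the supernatant. In this procedure, a well that is indistinguishable from dye alone can be taken at face value, meaning that any DNA left is below the detection limit.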